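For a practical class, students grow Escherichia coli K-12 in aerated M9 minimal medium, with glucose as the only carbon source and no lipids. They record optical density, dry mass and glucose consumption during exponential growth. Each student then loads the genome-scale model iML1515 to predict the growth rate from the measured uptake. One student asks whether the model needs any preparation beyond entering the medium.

**1. What is the standard procedure, and where can it fail?**

One normally limits uptake to the medium and maximises biomass, which fails if a biomass ingredient has no synthesis route. That happens in the human model Recon3D 3.01 on lipid-free medium with sinks closed. Its placeholders Rtotal, Rtotal2 and Rtotal3 must first be connected to real acyl-CoAs through pooling and interconversion reactions.

**2. Does this class need that repair?**

No, because the class is using iML1515. That model builds its biomass phospholipids from specific fatty acyl chains, which it synthesises from glucose. The gap belongs to a particular reconstruction, and leaving lipids out of a medium does not create it elsewhere.

**3. How should the student proceed?**

She should express glucose uptake in mmol per gram dry mass per hour and enter its negative as the exchange's lower bound. She should allow oxygen, salts and trace minerals, retain the other defaults, and maximise biomass. She can then compare the prediction with the slope of the natural logarithm of optical density against time.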